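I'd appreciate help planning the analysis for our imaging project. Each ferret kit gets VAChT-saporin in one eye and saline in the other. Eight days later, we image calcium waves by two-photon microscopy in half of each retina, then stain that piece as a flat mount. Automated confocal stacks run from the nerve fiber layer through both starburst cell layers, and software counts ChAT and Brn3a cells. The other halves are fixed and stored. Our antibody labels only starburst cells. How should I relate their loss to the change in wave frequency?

Your stacks stop on the inner side of the inner nuclear layer, and horizontal cells sit on its far side. A starburst immunotoxin can deplete them as heavily as its target without that loss ever entering your images. Clean antibody labeling offers little protection, because death depends on uptake and susceptibility in developing cells. Good ganglion cell survival doesn't settle it either. Here is what I would do.

1. Section the stored halves vertically so that you can see from photoreceptors to ganglion cells. They were fixed at the imaging age, which is what you need. Choose corresponding eccentricities in the two eyes.

2. Run ChAT, calretinin and Brn3a, with DAPI for thickness. Calretinin is the crucial addition, since it shows A- and B-type horizontal cells in ferret.

3. Have the software report cells per millimeter for each class, defined by depth and morphology, and check its assignments by eye. Calretinin also labels some ganglion cells, so a single total could disguise a missing row of horizontal cells.

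4. For each kit and class, calculate loss as 1 − (treated-eye density / saline-eye density). Summarize across kits with confidence intervals, and plot every class beside the starburst cells. With only a few animals, losing a quarter of a population can escape significance, so don't call that sparing.

5. Follow up any unexpected decline with a different marker, because surviving cells may have reduced their expression. Calbindin gives you a second look at A-type horizontal cells.

6. Let those counts determine the claim. If other classes are well preserved, relating wave frequency to starburst loss is much better supported. If another is substantially depleted, report an effect of treatment. Even a tight correlation with starburst loss could then reflect how much toxin each eye received, and you would need a separate, more selective manipulation.

The evidence for horizontal cell loss is limited, and its mechanism and effect on waves are unsettled. Your stored tissue will show whether it happens with your regimen.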